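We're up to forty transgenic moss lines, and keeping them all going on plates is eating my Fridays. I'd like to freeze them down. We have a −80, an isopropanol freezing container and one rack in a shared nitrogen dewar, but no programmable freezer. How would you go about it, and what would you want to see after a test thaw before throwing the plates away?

Your isopropanol container will do, as it cools at roughly 1 °C per minute. Pilot two or three lines first.

- Grow young protonema for a week on cellophane over medium with 0.5 M mannitol.
- Equilibrate for an hour in 5% DMSO with 10% glucose, making five vials per line.
- Cool overnight at −80, then store in nitrogen, ideally with duplicates elsewhere.
- Thaw quickly at 30 °C, dilute gradually, rinse and plate on ammonium-supplemented medium, initially in dim light.

Before discarding plates, I'd want two vials per line, after a month in nitrogen, to regrow cleanly within two to three weeks with normal morphology, the right genotype and usual expression. If recovery is poor, add 10 µM ABA to the preculture. Meanwhile, sealed, dimly lit slants at 4 to 10 °C last many months.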